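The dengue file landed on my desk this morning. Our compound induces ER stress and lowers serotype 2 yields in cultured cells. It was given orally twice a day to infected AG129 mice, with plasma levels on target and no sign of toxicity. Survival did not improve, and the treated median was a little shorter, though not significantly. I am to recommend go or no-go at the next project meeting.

AG129 means no type I or II interferon receptors, and this drug acts through the host. I cannot assume that ER stress restricts dengue without interferon's help. The model might have erased the benefit. I also will not read harm into a nonsignificant shift in medians.

What I need most is a side-by-side test in AG129 and C57BL/6 bone marrow macrophages. I will keep inoculum and timing identical, stay below toxic concentrations, and collect RNA and infectious titers. Each strain gets its own log10(vehicle titer / treated titer), followed by an interaction test between genotype and treatment. Dengue may grow poorly in wild-type cells, so I must check that window first.

A response in both would push me toward no-go. No response in either would suggest a cell-restricted effect. A wild-type-only response would mean holding the decision and trying primary human cells, since normal mice clear dengue too fast.

The case for interferon dependence is only suggestive, and my strains have different backgrounds, so receptor blockade would follow. For now, I will recommend further testing without advancement.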